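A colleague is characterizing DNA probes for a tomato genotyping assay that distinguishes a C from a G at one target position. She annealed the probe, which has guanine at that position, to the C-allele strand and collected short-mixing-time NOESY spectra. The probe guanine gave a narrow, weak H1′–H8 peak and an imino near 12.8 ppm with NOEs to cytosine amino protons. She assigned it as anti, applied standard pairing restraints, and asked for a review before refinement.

Her treatment is sound. The thing to establish in this assay is which target strand went into the tube. With the G allele, the probe would form a G–G mismatch, in which the partners often alternate between syn–anti and anti–syn. That motion can wash out a syn NOE and make both residues appear anti, so a weak peak would settle nothing.

She used the C allele, however, and the site is an ordinary G–C pair. Its imino shift and contacts to the cytosine amino group support Watson–Crick pairing, and the narrow cross peak shows no sign of exchange broadening. Intensity can therefore be read as distance in the normal way.

She should calculate r = r(ref) × [I(ref)/I]^(1/6), taking cytosine H5–H6, about 2.45 Å, as the reference. An anti H1′–H8 separation near 3.7 Å gives roughly a tenth of the reference intensity. The anti torsion restraint and all three Watson–Crick hydrogen bonds can stay, with her usual tolerances. Refinement can proceed without any analogue or additional spectrum.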